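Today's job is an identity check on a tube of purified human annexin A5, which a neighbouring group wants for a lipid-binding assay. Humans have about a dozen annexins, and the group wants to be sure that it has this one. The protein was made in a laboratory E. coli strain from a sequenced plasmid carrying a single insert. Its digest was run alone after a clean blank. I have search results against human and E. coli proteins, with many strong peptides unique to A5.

The mention of a protein family makes me pause. In tissue containing many similar proteins, a member whose gene is missing can still collect a handful of unique peptide matches, perhaps through misassigned spectra from relatives or through carryover. If I were sorting such tissues into positives and negatives, two peptides would not satisfy me. I would want broad coverage of the member's exclusive sequence together with substantial signal from those peptides.

This tube came from bacteria given exactly one human gene, and E. coli makes no annexins of its own. The other family members exist in my search database, but they have no source in the preparation. The clean blank and strong signal also give me no reason to suspect carryover.

I can treat this as a routine identification. I will confirm that at least two unique A5 peptides pass the 1% false discovery rate filter, check that A5 is the dominant protein and list any bacterial contaminants. Provided that those checks hold, I will sign off the identity as annexin A5.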